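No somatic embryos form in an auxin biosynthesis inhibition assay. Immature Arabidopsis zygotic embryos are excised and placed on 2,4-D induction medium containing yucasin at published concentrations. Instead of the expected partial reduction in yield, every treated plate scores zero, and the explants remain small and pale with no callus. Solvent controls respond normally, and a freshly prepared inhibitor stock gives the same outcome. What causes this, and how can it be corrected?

Most likely the explants are dying because they go onto yucasin straight after dissection. Freshly excised embryos can all die at doses they tolerate a day later. On 2,4-D they should still swell and usually make some callus when embryogenesis is blocked, so zeros from pale, arrested tissue cannot tell you whether embryo formation needs auxin synthesis. Your controls largely clear the solvent, medium and stock.

Give them one day on induction medium without yucasin, then transfer them to inhibitor or matched solvent plates. Treatment still starts several days before new embryo identity is detectable, although the first day of induction goes untested. The reason for this early sensitivity is unclear and it may vary between labs, so confirm that the delay restores survival.

If it does not, consider these causes:

- The published dose does not transfer to your conditions. Recheck the dilution arithmetic, then test 0, 10, 25, 50 and 100 µM with equal DMSO, ideally 0.1% or less. Add it to medium cooled to about 50 °C.
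- The explants are too young or damaged to tolerate it. Use undamaged, green, late cotyledonary embryos.
- Auxin depletion is nearly complete, and 2,4-D cannot replace locally made IAA. A lower dose should again restore a partial response.
- The powder is degraded or impure, which a fresh stock would not fix. Try another lot if even low doses arrest growth.

To separate these in one run, compare your current dose from day 0 and day 1, alongside precultured explants given the dose series or your current dose plus 0.1 or 1 µM IAA. Aim for three plates of ten explants each, and keep the rescue plates and their controls in dim or yellow-filtered light because IAA is light sensitive. Rescue by IAA points to auxin depletion, although failure does not prove toxicity, since external IAA cannot recreate local gradients. Success with delayed treatment points to an early sensitive period.

Swelling and colour at days five to seven will give you an early answer. Score survival, callus and embryos separately at two to three weeks, and choose a dose that reduces embryos while sparing callus.

If no such dose exists, titrate the YUCCA inhibitor PPBo or the TAA1/TAR inhibitor L-kynurenine, and confirm the result in higher-order yuc mutants.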